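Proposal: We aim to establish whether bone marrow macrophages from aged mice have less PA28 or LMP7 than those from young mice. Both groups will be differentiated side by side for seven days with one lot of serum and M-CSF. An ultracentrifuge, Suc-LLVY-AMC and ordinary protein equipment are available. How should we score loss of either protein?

Review: Culture variation would normally be my first question, but parallel differentiation in shared reagents answers it. More important is that both targets belong to a machine that can run without them. Whenever parts overlap or substitute for one another, performance is a poor inventory.

Here, gradient activity can remain close to normal without PA28, conceivably because 19S caps sustain it. LMP7 gives way to β5, with effects on cleavage that differ between laboratories, even in direction, for reasons still unknown. Scoring fluorescence could therefore make depleted old cells look young.

Because the substrate can miss either loss, make immunoblots for PA28β and LMP7 the primary measurement, using equal amounts of unfractionated lysate from every mouse. If you also want activity, first check how wild-type macrophages and each knockout behave on your own 20–40% glycerol gradients, with ATP and magnesium present. Derive any threshold from those controls and their replicate scatter.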